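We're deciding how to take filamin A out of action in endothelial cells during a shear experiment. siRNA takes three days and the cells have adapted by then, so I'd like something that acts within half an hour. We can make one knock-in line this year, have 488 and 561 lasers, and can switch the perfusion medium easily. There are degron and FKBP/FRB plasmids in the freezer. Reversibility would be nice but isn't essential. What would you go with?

I'd use the knock-in for a degron, ideally homozygous FKBP12(F36V) with a fluorescent tag, and perfuse 100 to 500 nM dTAGV-1. Filamin A is bound to actin, so FKBP/FRB trapping could be slow or drag actin onto mitochondria. Trapping it quickly might take a latrunculin pulse to free it, which would itself disturb the shear response.

The catch with a degron is that such an abundant protein may take one to several hours to clear. Before committing, time the loss of a tagged transgene, alongside AID2 (OsTIR1 F74G, 1 µM 5-Ph-IAA), and switch if that is clearly faster. If neither makes 30 minutes, pretreat before starting shear, which still leaves little time for adaptation.

Check that the tagged cells align normally, since filamin's N terminus binds actin and its C terminus dimerizes. Recovery after washout needs new synthesis, so allow a day or so.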